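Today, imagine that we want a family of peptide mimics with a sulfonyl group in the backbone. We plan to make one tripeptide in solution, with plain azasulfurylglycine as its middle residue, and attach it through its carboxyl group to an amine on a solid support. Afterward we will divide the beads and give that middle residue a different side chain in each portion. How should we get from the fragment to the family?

Habit says to activate the Fmoc tripeptide acid and trust a negative Kaiser test, but that test can pass while most chains are two residues short. The fragment can hand over just its N-terminal residue, which uses up the amine equally well.

Why? Deprotonation of the sulfonyl-bound hydrazide nitrogen may start it, or the fragment may cyclize while contaminating amino acid couples. We do know that the failure requires that nitrogen to be unsubstituted. The evidence is narrow, covering alanine and D-phenylalanine neighbors on lysine-loaded Rink amide resin, so elsewhere it is a risk. Guard against it anyway, since the building block costs more than the extra step.

Here is the move to remember: put Fmoc on that nitrogen before you activate the acid. Begin with the tert-butyl ester carrying N-terminal Alloc. Give it 1.3 equivalents of Fmoc-OSu and 1.5 of sodium carbonate in aqueous dioxane, for an hour at 0 °C and then 18 hours at room temperature. Expect two columns and about two-thirds of your material back.

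Next, expose the acid with 1:1 TFA/dichloromethane for 1.5 hours. Couple for 18 hours in DMF, using 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt, and cap. The fragment now goes on whole, which you confirm by LC-MS.

For our family, take off Fmoc with two 30-minute treatments of 20% piperidine. Treat each DMF-swollen portion for 18 hours with 40% aqueous tetraethylammonium hydroxide and an arylmethyl bromide, 3 equivalents each. Expect half to three-quarters monoalkylation, usually with some dialkylation. Remove Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid, twice for 2 hours, wash with 0.5% sodium diethyldithiocarbamate, and elongate.

What if you already own the unprotected acid? Verify that it is free of protected N-terminal amino acid, couple it to 5–10 mg of resin, and cleave. Unless LC-MS shows good conversion to intact product, take the protected route.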